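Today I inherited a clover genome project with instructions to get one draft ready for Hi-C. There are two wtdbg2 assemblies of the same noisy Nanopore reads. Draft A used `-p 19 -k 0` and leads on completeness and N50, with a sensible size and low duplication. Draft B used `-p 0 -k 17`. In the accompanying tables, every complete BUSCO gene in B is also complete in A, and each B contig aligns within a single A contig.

I will keep A and start polishing it. Choosing by rank can be wasteful when compressed and uncompressed k-mer seeds recover different genes or leave different breaks, because combining those runs can improve on both. That is why gene identities matter more to me than totals. Here the tables already settle it: B has no complete BUSCO gene of its own, and none of its contigs links two of A's. I have no reason to merge, so A goes through the usual polishing and haplotig purging alone.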